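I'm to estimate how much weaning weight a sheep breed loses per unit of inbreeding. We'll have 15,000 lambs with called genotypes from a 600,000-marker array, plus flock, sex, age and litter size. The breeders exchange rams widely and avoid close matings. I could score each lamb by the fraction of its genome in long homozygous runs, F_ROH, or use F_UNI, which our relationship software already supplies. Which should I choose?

Neither score directly measures what costs a lamb weight. With any indirect measure, I need to ask how much of its spread is irrelevant, because regression averages the real response over that spread too and returns too shallow a line.

What matters here is homozygosity for damaging recessives. In humans these seem to be mostly rare, so long runs inherited from one ancestor capture them, while F_UNI adds chance matches at common markers. With close matings avoided, those matches could make up much of its variance, and I might tell breeders that inbreeding is cheaper than it is.

For sheep that is only a suspicion. Findings differ between labs even in humans, and drift within a breed can make harmful alleles common, which could favour F_UNI.

I'll provisionally choose F_ROH, using unimputed, unpruned calls. The human minimum of 1.5 Mb and 50 SNPs is a starting point that I must revalidate, and I'll divide by the sheep autosomal length. Then I'll fit each score separately and both together, with the same covariates. If my suspicion holds, the F_UNI slope should be about var(F_ROH)/var(F_UNI) of the F_ROH slope, and F_ROH should dominate the joint fit. In that case, the breeders get the F_ROH estimate.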